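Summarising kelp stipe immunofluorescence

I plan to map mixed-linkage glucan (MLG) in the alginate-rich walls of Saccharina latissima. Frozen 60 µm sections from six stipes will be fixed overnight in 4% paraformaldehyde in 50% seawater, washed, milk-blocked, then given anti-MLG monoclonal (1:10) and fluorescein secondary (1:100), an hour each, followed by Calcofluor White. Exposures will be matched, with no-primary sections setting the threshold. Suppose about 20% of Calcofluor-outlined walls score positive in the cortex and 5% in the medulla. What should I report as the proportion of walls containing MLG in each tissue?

Your protocol has no step to remove alginate before labelling. Alginate forms a dense gel around the wall glucans and can keep antibodies from reaching them. Sectioning exposes some wall, but fixation and milk blocking will not clear that gel. Calcofluor is small enough to penetrate it, so a wall can enter your denominator while its MLG stays hidden. No-primary sections measure background and cannot reveal these false negatives.

With most walls scoring negative, the undercount could be large. Cortex and medulla also differ in matrix composition and structure, so masking could produce the fourfold difference itself.

Treat adjacent sections with alginate lyase or buffer alone, then stain and image them identically. Include lyase followed by lichenase to confirm that any newly exposed signal is MLG.

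For now, report that about 20% of cortical and 5% of medullary walls showed detectable anti-MLG labelling without unmasking, giving the variation among the six stipes. The proportions that contain MLG remain undetermined and may be much higher.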